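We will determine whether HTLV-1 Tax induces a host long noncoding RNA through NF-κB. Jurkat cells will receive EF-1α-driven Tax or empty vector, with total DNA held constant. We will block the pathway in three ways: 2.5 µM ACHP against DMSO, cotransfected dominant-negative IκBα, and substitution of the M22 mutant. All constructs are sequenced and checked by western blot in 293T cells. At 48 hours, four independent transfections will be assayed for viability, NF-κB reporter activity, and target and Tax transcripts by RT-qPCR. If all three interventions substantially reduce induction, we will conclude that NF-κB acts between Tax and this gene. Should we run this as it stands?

The inference needs each intervention to reduce NF-κB signalling while leaving the amount of Tax comparable. Toxicity could mimic inhibition, but you measure viability. ACHP could have other targets, but the two genetic approaches make that a weak explanation. Blocking NF-κB could reduce transcription from the plasmid, but EF-1α is a sensible choice against that, and your Tax RT-qPCR would reveal it.

What remains is Tax protein, which you have checked only in 293T cells. That shows the constructs can make protein in a very permissive host. It doesn't show that M22 accumulates like wild type in Jurkat, or that wild type persists there through 48 hours of pathway inhibition. Tax binds the IKK complex, is regulated by ubiquitination, and changes the expression of many T cell genes, so its own abundance could plausibly depend on the pathway it activates.

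Would three agreeing interventions protect you? They wouldn't, because all three remove NF-κB activity. If that activity sustains Tax protein, each would lower Tax, and a gene induced through an entirely different route would fall too. The reporter would drop, viability and Tax transcripts could look normal, and you would see exactly the pattern you plan to accept. Labs have reported conflicting results on this effect, so I can't be certain it happens in your cells, but I think the risk is substantial.

I would therefore run it with one addition, a quantitative Tax western from the same Jurkat transfections in every arm at 48 hours. If Tax falls, adjust plasmid doses, keeping total DNA constant, and compare induction at matched Tax protein. Conclude that NF-κB acts between Tax and the RNA only if the loss of induction holds at comparable protein levels.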